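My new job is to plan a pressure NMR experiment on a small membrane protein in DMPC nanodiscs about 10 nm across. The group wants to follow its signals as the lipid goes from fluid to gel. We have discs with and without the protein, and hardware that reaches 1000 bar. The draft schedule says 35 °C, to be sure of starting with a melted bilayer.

First I need to know where discs containing protein will gel. The draft suits empty ones, which should turn near 600 bar. But only about four rings of lipid fit around the protein, and simulations suggest that two never properly order. I should treat the sample as though it were ten degrees warmer than the thermometer says.

My working formula is midpoint ≈ 60 × (T − 25) + 600 to 650 bar. At 35 °C I get at least 1200 bar, so we would run out of pressure first. At 25 °C I get about 600, and the protein itself should give us our fluid start. I'll change the schedule to 25 °C.

I can't assume that offset holds for every protein. I'll therefore track acyl-chain proton intensity in both samples, pausing 15 minutes after each 100 bar rise. Persistently strong signals mean I should cool, and initially weak ones mean I should warm. I'll trust an inflection if warming moves it upward and a low-melting unsaturated lipid removes it. All our phase labels will come from the loaded sample.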